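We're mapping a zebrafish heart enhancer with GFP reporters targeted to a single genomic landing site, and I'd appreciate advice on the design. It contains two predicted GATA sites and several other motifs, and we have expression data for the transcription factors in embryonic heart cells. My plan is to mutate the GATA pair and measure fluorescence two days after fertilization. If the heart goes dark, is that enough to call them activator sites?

A dark heart could also mean you've released a repressor. In fly even-skipped stripe 2+7 reporters, sequences at predicted Caudal sites block Hunchback repression: mutating them abolishes stripe 2, and additionally mutating Hunchback sites restores it. Whether your enhancer behaves similarly needs testing.

Pick a motif for a heart-expressed factor that represses elsewhere. At your landing site, compare wild type, GATA mutant, candidate-site mutant and double mutant. Infer blocking if the candidate mutation restores fluorescence without increasing it in the otherwise intact enhancer. Meanwhile, call the GATA sites "required" and build those lines.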